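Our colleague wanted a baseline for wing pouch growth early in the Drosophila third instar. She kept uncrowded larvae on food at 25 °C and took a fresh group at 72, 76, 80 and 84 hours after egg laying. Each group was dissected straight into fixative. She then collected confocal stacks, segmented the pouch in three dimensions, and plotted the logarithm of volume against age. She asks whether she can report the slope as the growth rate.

These discs went straight from the larva into fixative, so all the measured growth took place inside the animal. Their age would matter if they had spent those twelve hours in low-ecdysone medium. Young explants can slow down there, perhaps through exposure to extracellular adenosine, and one would add adenosine deaminase at about 8.3 ng/ml before trusting a low rate. Larvae clear adenosine with their own secreted deaminases, and this experiment has no culture period to correct.

Her analysis is appropriate. She should fit the natural logarithm of pouch volume against age in hours, using one value per larva, and report the slope with its confidence interval. The doubling time is ln 2 divided by that slope. The residuals will show whether a single rate describes the whole interval.

The ordinary precautions apply: egg collections should be short, and fixation and mounting should be identical across ages. Because each time point uses different animals, she should describe the result as a population average. She can go ahead and report it.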